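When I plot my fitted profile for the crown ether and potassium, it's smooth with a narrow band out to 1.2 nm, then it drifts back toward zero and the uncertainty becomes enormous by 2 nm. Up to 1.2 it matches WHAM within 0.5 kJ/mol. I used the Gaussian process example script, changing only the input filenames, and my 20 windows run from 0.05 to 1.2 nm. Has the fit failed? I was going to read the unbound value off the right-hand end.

No, the fit is fine. Beyond your last window at 1.2 nm it has no data, so it returns to its prior mean of zero and the band widens. The right-hand end therefore says nothing about the unbound state, and you should take that value from the sampled range.

1. Cut the plot at 1.2 nm.
2. If your coordinate is a radial distance, add 2kT ln(r), unless the script already does. Without this correction, the profile keeps falling even after the interaction has vanished.
3. If the corrected curve is flat within its uncertainty from about 1.0 to 1.2 nm, average that stretch as your unbound reference. Use the posterior covariance for the error on the difference from the minimum.
4. If it still slopes, add windows every 0.1 nm out to 1.6 to 2.0 nm, staying below half the box length. This is more likely to be needed in a low-dielectric solvent.

For a binding free energy to compare with experiment, integrate 4πr² exp(−W/kT) over the bound well, with W the corrected profile zeroed at the plateau. Divide by the standard volume of 1.661 nm³, then take −kT times the logarithm. The well depth alone won't give you that number.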